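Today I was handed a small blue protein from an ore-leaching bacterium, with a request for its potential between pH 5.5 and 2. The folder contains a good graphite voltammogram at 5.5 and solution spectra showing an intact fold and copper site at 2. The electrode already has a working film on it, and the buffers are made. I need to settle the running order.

Those spectra only tell me about dissolved protein. On graphite, even its native acidity might inactivate it permanently, perhaps by distorting it while it stays stuck. I can't predict that, so I'll use today's film for the essential pH 5.5 data.

Then I'll edge downwards, with a new film per pH, always returning to 5.5. I'll compare each final-to-initial peak area ratio, after baseline subtraction, with a film swapped equally often at 5.5. Where recovery falls behind, I've found my limit on graphite. That film gets polished off, and a collapsed wave gets no midpoint.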